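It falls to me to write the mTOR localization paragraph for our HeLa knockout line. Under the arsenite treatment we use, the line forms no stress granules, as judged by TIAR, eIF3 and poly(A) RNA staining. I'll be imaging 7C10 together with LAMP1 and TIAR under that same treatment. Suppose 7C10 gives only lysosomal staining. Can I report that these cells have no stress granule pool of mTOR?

Yes, I can. The time to worry about such a sentence is when arsenite-treated HeLa cells actually contain granules. There, 7C10 picks out late endosomes and lysosomes while a different mTOR antibody picks out granules, so an empty granule in the 7C10 channel proves nothing about absence. For a claim about the granule-forming parental line, I would want an antibody for each pool.

This knockout makes no granules, though, and that rests on several independent markers, none of which relies on an mTOR antibody. Without the compartment, there is no granule pool for 7C10 to overlook. Buying a granule-staining antibody would add nothing to this statement.

I'll stain as usual, check the 7C10 signal against LAMP1, and put the granule marker images next to it so that readers can see the basis for the claim. If the staining comes out as supposed, my paragraph will say that 7C10 detects mTOR on LAMP1-positive compartments, and that the line has no granule mTOR because it forms no stress granules.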